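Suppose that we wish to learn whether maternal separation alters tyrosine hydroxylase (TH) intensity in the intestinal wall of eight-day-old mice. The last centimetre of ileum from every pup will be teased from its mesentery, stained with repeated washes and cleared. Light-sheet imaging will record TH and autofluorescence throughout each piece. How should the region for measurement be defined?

Brightness varies along the intestine, but taking the same piece from every pup deals with that. Less conspicuous is the assumption that the surface reaching the microscope is the one the specimen began with. Each pull or change of liquid can break a weak bond, and the missing material then reads as reduced activity. Cultured intestinal glands, for instance, can wash off their dish in magnesium-free buffer, probably because adhesion needs magnesium, and the hormone signal falls accordingly.

The vulnerable layer here is the outer muscle, which carries off the myenteric plexus when it peels. Exposed submucosa makes a convincing outer surface, even in micrographs. Total TH falls, probably along with mean intensity, and we might attribute the decline to separation or miss a real rise.

The region must therefore be chosen from a 3D surface reconstruction of both channels. An analyst blind to treatment rotates the model, locates patches lacking muscle, and trims it to wall in which both myenteric and submucosal plexuses are complete. A piece with no such wall is rejected. Next, with TH in view, the analyst cuts away axon bundles entering from the mesentery, since these inflate the mean and can survive an outline based on autofluorescence. After mucosa and lumen are excluded, the original TH signal is summed within the mask and divided by its volume.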